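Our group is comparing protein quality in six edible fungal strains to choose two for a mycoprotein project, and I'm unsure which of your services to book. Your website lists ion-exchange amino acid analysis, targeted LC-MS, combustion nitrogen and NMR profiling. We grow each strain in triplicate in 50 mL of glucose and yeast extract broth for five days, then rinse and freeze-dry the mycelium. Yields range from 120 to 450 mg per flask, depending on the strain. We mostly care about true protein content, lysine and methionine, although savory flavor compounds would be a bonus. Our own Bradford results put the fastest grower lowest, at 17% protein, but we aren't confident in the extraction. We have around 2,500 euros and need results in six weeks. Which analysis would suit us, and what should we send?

Book ion-exchange amino acid analysis, including performic acid oxidation for methionine and cysteine, which standard hydrolysis partly destroys. It gives you lysine and methionine, plus true protein from the summed amino acid residues. Tryptophan needs a separate hydrolysis, worthwhile if you want a complete amino acid score.

Please send all 18 samples separately, ideally 100 mg each, dried to constant weight, finely milled and sealed in labeled tubes. Rinse thoroughly before drying, since yeast extract contributes amino acids. Include each flask's yield so that protein per liter can be compared too.

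Have the price, minimum sample mass and turnaround confirmed before shipping. If 18 analyses exceed your budget, submit one pool per strain, using equal masses from each flask, and reserve enough to test the best three strains in triplicate.

Combustion nitrogen is useful for cheap routine monitoring later, but it counts chitin and nucleic acids and could misrank your strains. For flavor, spend any remaining money on targeted LC-MS of free glutamate, aspartate, GMP and IMP in the finalists, keeping about 20 mg per flask frozen for this. NMR is better suited to broader profiling than you need.

Keep your fastest grower in contention. Bradford misses protein left behind tough fungal walls, so 17% may well be an underestimate. It may also have exhausted its nitrogen before day five and kept gaining mass, diluting its protein. Before shipping, compare each strain's filtered, deproteinized spent broth with uninoculated broth using a cheap ninhydrin assay for amino acids and ammonium. If any are nearly exhausted, regrow the set and harvest each strain with a similar share left, perhaps half.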